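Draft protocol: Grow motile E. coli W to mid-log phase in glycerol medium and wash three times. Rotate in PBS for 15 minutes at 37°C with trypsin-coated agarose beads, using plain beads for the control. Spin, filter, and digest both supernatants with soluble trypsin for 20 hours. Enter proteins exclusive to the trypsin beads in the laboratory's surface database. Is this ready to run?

Comments: The bench work is reasonable, but the last instruction credits every difference between treated and untreated living cells to the intended reaction. A treatment can also change the release or recovery of material that was never its target, and an untreated control cannot cancel that.

The material at issue is exported protein. With soluble trypsin, Salmonella FlgM can be detected in the shaved sample alone, although both supernatants are digested overnight. E. coli has similar export machinery. Whether beads produce the same effect is uncertain, and since the cause is unknown, immobilising the enzyme can't be assumed to prevent it. The database could acquire secreted proteins as false surface entries.

Exclusive detection with trypsin does not establish surface location. Amend the protocol as follows.

1. Classify all identifications as surface-anchored, secreted or cytoplasmic before comparing arms.
2. Look for FlgM and other soluble exports in each arm, to see whether the pattern occurs with beads.
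3. Assess lysis in both arms with ribosomal proteins and elongation factor Tu, and check whether the exports track them.
4. Enter anchored hits as surface candidates, and record trypsin-only secreted proteins separately as showing protease-dependent recovery.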